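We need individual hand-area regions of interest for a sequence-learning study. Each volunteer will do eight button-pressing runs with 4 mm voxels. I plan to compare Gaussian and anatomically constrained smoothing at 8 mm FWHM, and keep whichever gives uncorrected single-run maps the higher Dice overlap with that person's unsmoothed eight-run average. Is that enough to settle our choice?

Add unsmoothed maps. Under your scoring, expect constrained smoothing to beat the Gaussian and both to lose to no smoothing. Build the reference from runs you aren't scoring, since shared noise may flatter unsmoothed data.

The constrained smoother also averages fewer voxels at equal FWHM, possibly explaining part of its lead. Smooth white noise both ways on each volunteer's grid, narrow the Gaussian until the remaining gray-matter variances match, and rescore.

Choose constrained smoothing only if it beats both that Gaussian and no smoothing. Otherwise, draw your regions with the better of those two.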